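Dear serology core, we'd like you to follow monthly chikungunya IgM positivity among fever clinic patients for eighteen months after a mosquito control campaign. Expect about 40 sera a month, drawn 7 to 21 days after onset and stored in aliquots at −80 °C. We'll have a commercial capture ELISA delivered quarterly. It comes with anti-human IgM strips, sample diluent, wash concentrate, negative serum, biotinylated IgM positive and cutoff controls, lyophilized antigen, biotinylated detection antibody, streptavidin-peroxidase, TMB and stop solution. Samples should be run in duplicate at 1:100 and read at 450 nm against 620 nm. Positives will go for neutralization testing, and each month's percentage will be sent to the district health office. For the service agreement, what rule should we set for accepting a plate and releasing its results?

The natural rule is to accept a plate whenever the kit controls meet the manufacturer's limits, so let's see whether a bad plate could pass. Sampling at 7 to 21 days suits IgM detection, and aliquots at −80 °C should be stable, so the specimens give us little concern. Duplicates catch pipetting slips, the 620 nm reading corrects optical blemishes, and the negative serum reveals high background. Cross-reactive positives will be examined by neutralization, although that does nothing for infections we miss.

Now we can trace how each well gets its colour. A patient's IgM must be captured, bind the viral antigen, and pick up the biotinylated detection antibody before streptavidin-peroxidase can attach. The positive and cutoff controls are IgM that already carries biotin. As described, they need only be captured to bind the peroxidase, so they test the strips, conjugate and substrate while bypassing both antigen and detection antibody.

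If the antigen were badly reconstituted, or a quarterly delivery were weak, patient signals could fall while the cutoff stayed put and every kit control passed. We have no evidence that this will happen, but would we notice? Falling positivity is just what everyone expects after mosquito control, and even zero positives among 40 sera could look believable. We therefore need a control that depends on every step, and it should be weakly positive, since a strong serum could stay positive despite a substantial loss of sensitivity.

For the agreement, we should release results only when the manufacturer's criteria are met and an independent, confirmed chikungunya IgM positive human serum, run in duplicate at 1:100 on that plate, reads positive and within its established range. We would freeze enough single-use aliquots for all eighteen months, choosing material at roughly two to three times the cutoff. Its range would be fixed from initial runs, for example the mean ratio to cutoff plus or minus three standard deviations, and carried across kit lots. If it fails, we hold the results and repeat the plate after finding the fault, even when the kit controls pass. Given the listed components, we can be highly confident that this extra control is needed.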